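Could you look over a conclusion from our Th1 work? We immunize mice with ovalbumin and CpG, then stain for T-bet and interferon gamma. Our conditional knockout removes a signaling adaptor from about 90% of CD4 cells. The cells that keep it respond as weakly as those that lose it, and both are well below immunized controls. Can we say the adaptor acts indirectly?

Test mutant cells beside responding wild-type cells in mixed marrow chimeras first. Interferon gamma reinforces Th1 differentiation, so your deleted majority could be depriving the intact minority and masking an intrinsic defect.

Give irradiated hosts equal amounts of congenically distinct mutant and control marrow, raising competent cells from 10% to about 55%. Immunize after at least eight weeks, exclude host cells, and compare donors within each mouse. Mutant failure beside a robust control response shows an intrinsic requirement. Recovery of both suggests an indirect effect. If both fail, reduce the mutant share.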